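A maize breeder would naturally assume that kernels which resist fungal contamination at the customary screening temperature will resist it anywhere. Yet a few degrees more can erase a line's advantage, probably because heat weakens the kernel's defences.

Microbiologists likewise rank soil bacteria for iron-binding compounds in a single medium. Strains prefer different carbon sources, so an excellent producer can look barren. Both rankings partly measure how well the chosen condition suits each entrant.

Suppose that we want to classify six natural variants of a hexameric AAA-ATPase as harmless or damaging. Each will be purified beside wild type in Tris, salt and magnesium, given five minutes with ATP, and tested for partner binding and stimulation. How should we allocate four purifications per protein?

Four repeats would all judge different proteins under one condition, faithfully reproducing any bias that it introduces. The variants correspond to the maize lines or bacterial strains, and the nucleotide-free buffer to the temperature or medium. A variant that tolerates this buffer badly could be classed as damaging, while one whose abnormality it conceals could pass as harmless.

The nucleotide present during purification can determine an AAA-ATPase variant's apparent phenotype, and five minutes with ATP does not undo that history. This is known from only one enzyme, so use the replicates to test it. Grow two independent cultures per protein, including wild type, and divide each before lysis. Purify one half without nucleotide and the other with 1 mM ADP in every buffer. Equalise final ADP across assays, and compare each variant with wild type prepared the same way. Classify those whose results agree, and report both results for the rest.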